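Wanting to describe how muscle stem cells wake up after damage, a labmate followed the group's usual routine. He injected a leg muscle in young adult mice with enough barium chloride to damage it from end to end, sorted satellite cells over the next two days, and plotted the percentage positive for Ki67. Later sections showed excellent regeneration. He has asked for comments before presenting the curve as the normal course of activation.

Repeat the time course with 10 µL of 1.2% barium chloride per tibialis anterior. Volume governs both how many satellite cells survive and how soon they divide. A full-coverage injection of 50 µL causes massive loss by 18 hours and slows the survivors, so the current curve may largely reflect the dose. Excellent regeneration cannot validate it, as the gap in proliferation closes by about day four.

1. Provide anaesthesia and analgesia, and measure the same 10 µL for every muscle with a microsyringe and 30-gauge needle.
2. Inject along the long axis for about ten seconds while drawing the needle back, then wait briefly before removing it. This technique is customary and has not been optimised.
3. Collect pilot muscles at 18 and 48 hours, together with muscles from uninjured mice.
4. Calculate the fraction remaining as cells per injured muscle divided by cells per uninjured muscle. Expect to lose about half even at this volume.
5. Calculate muscles per sample as cells required divided by a conservative yield. Allow about 1,800 cells per muscle at 18 hours until the pilot provides a figure.
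6. Count Pax7-positive cells on sections. If far less than a third remain at 18 hours, review delivery.
7. Look for spared patches at several levels, since their resting cells dilute the activated population. Fix placement before adding volume.
8. Plot counts beside percentages. Expect around a fifth of cells to be Ki67-positive over the first two days and half by day four. This shows cycling among survivors, not completed division.

Changing the injury offers no escape, because cardiotoxin has the same dependence on volume and severe freezing kills nearly all satellite cells.

These expectations rest on limited work in mice aged six to ten weeks, so the pilot should confirm that 10 µL suits his animals. For late endpoints needing complete fibre damage, 50 µL remains reasonable.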